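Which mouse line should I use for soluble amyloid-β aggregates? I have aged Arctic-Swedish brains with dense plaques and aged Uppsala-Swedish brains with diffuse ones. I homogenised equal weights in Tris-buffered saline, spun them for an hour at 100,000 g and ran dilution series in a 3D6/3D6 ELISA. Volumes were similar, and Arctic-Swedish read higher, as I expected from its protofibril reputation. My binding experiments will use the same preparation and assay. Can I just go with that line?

Switching to Uppsala-Swedish because its plaques look easier to extract would leave you with less signal. Diffuse plaques matter after a spin of around 16,000 g, when fragments probably released by homogenisation stay suspended and can put a line with less total amyloid-β on top. You spun at 100,000 g, which sends that large material to the pellet. Your readings therefore already compare the fraction you intend to use, with the antibodies you intend to use. Go ahead with Arctic-Swedish, and keep the preparation as it is.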